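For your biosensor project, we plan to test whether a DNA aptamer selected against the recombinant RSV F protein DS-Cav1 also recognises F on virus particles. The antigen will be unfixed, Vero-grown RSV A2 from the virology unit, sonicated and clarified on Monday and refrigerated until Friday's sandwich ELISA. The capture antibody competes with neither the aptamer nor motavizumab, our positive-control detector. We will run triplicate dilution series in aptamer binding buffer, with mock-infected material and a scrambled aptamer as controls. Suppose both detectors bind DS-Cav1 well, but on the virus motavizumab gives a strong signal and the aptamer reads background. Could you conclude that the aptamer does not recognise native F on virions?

I need to know whether the two antigens present the same surface. DS-Cav1 is locked in the prefusion conformation by an engineered disulphide and cavity-filling mutations. Wild-type F is metastable and refolds irreversibly to the postfusion form. An aptamer selected on DS-Cav1 could easily bind a surface that disappears in that change.

How much prefusion F will be left on Friday? RSV preparations already contain both forms at harvest, sonication may trigger more, and A2 loses infectivity and prefusion epitopes over days of storage, even in the cold. I don't have a dependable rate for this buffer, but four days is on the relevant timescale. If the half-life were a week, about two thirds of Monday's prefusion F would remain. If it were a day, about 6% would. The latter could put a modest-affinity aptamer at background.

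Motavizumab can't distinguish these cases, because it binds site II, which is present in both conformations. Its signal could stay strong with almost no prefusion F left. Binding of both detectors to DS-Cav1 shows that the reagents work, but says nothing about the state of the viral protein.

The other explanations worry me less. Competition with the capture antibody is excluded, the aptamer is in its own binding buffer, and there is no fixative to alter the epitope. Mock material and the scrambled sequence address false positives. Triplicates and dilutions improve precision, but every well shares the same aged stock.

The aptamer might really recognise only the recombinant protein, through its trimerisation tag for example, or be hindered on a crowded virion surface. Yet a useful prefusion-specific aptamer could give exactly the same result.

So I could not draw that conclusion, because the risk of a false negative from converted F is substantial. I would use freshly harvested, unsonicated virus on the same day and add a prefusion-specific detector such as D25 in parallel wells. A blank aptamer signal would become meaningful if D25 showed captured prefusion F at levels the aptamer readily detects with DS-Cav1.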